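The S94A mutant of the gene regulator YAP is meant to reveal which responses need its partner TEAD. However, it also weakens association with another partner, SRF, so TEAD can be credited with responses that do not require it. Any mutation chosen for one effect may bring others along.

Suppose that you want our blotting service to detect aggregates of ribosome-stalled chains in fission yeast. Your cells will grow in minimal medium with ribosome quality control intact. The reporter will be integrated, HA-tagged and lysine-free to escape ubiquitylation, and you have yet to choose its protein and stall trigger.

Your design removes residues for one purpose, although a protein may rely on them for several. Ubiquitylation corresponds to TEAD binding, and the carrier's stability to the overlooked SRF. Losing both could produce a blank blot that you would mistake for an inability to aggregate.

In budding yeast, lysine-free GFP accumulates poorly, possibly from misfolding. Stalled at rare arginine codons, it receives aggregation-promoting alanine-threonine tails, yet shows no aggregates in plain extracts. A lysine-free Protein A ZZ domain stalled on ribozyme-cleaved mRNA gives conspicuous ones.

We recommend piloting that ZZ and ribozyme pairing, since it may behave differently in your species. First send us stop-codon versions with and without lysines, which should give similar bands. Then send the stalling version, cleared at only 1,000 g for five minutes.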